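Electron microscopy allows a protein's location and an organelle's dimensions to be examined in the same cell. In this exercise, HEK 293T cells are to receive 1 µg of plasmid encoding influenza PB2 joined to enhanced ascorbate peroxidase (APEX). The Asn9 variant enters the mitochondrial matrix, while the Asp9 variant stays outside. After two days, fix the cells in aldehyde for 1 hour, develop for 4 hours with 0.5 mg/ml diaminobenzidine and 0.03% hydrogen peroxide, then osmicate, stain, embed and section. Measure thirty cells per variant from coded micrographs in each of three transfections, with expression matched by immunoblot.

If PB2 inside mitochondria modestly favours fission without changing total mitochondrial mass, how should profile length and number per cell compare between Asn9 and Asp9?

Fission divides existing mitochondria into smaller units. If total mass stays constant, a shift towards fission must give more mitochondria, each shorter on average. A thin section shows slices through these organelles, so a long tubule crossing the plane may appear as only a small oval. Profile measurements therefore soften the true difference, but fragmentation should still reduce the number of long profiles and increase the number of short ones.

Only Asn9 carries APEX into the matrix, so we should consider whether the tag could shorten mitochondria by itself. To do so, it would have to disturb them while the cells were alive, for example by aggregating or generating damaging products. APEX is a soluble protein of about 28 kDa that folds well in the matrix, and like matrix-targeted fluorescent proteins it is generally well tolerated at ordinary expression levels. Its staining chemistry requires added diaminobenzidine and peroxide, which arrive only after an hour of fixation, when mitochondria can no longer divide or fuse. The tag is thus an unlikely source of a shape change and gives us no reason to alter the prediction.

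The variants differ by a single residue and are matched for expression, so they share the general burden of transfection and protein production. For the comparison, average the measurements within each cell, then across the thirty cells, and treat the three transfections as the independent replicates. Because the effect is modest, individual cells from the two groups will overlap considerably.

On average, Asn9 cells should show modestly shorter mitochondrial profiles and somewhat more profiles per sectioned cell than Asp9 cells, with about the same fraction of cytoplasm occupied by mitochondria.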